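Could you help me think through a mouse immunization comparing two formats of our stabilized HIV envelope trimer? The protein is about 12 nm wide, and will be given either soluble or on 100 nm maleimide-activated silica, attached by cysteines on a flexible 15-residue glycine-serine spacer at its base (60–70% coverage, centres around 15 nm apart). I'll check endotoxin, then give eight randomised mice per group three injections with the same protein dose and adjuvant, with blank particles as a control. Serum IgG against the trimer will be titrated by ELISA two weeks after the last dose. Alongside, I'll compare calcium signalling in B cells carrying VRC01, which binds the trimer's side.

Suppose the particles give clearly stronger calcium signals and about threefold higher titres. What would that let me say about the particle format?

Let's start with what these comparisons assume. Particle display is well established for small, sturdy antigens, and relies on the protein staying folded and reachable. Ours is large and conformationally delicate, but it is stabilized and tethered by a flexible spacer, so widespread distortion is unlikely.

Could crowding hide its sides? We have only about 3 nm between neighbours, but the curved surface opens that gap further out, and the trimers can tilt. Severe blocking would suppress VRC01 signalling, whereas we see it increase. Enough sites are therefore intact and accessible, although avidity could conceal partial masking.

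The ELISA also assumes that its antigen detects both groups' antibodies fairly. Particles probably shield the base, which is a prominent target on soluble trimers. That may change the antibody mix, but losing those responses would tend to shrink the particle advantage. Antibodies to silica or the coupling chemistry should contribute little on free trimer.

So we can say that, at matched protein dose and adjuvant, the particle format stimulates VRC01 B cells more strongly in vitro and raises about threefold more trimer-binding IgG at this time point. Multivalent receptor clustering is a plausible contributor. Claims about neutralization, breadth or durability would need their own measurements.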